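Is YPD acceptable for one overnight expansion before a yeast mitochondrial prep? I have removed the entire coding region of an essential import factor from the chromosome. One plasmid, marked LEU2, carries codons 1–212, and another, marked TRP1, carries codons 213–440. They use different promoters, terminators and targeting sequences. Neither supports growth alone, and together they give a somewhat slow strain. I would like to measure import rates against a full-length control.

Yes, go ahead with YPD. Rich medium becomes a problem for split-gene strains when the two inserts contain the same stretch of coding sequence. Recombination within that stretch can regenerate the intact gene, after which a cell can drop one plasmid, outgrow its neighbours and make the preparation look nearly wild type. Those strains need both markers selected throughout.

Your first insert stops at codon 212 and your second begins at 213, so there is no common coding segment through which to join them. The chromosome has no remaining copy to act as a template either. An exchange between similar vector backbones would not fuse the halves into one reading frame. Any cell that loses either half stops growing, so viability really does maintain what you care about.

Pick a colony from your usual dropout plate, grow a starter, and expand it overnight in YPD at 30°C. Handle the control the same way, adjusting the inocula so that both are in log phase at harvest. Then isolate mitochondria and run your import time courses as planned.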